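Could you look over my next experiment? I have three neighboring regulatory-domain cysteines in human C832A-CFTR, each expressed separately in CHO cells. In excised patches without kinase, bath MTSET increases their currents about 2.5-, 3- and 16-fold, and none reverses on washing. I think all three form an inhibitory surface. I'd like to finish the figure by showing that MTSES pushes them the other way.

Only your 16-fold position looks promising so far. C832A typically gains two- to threefold from MTSET without any engineered cysteine, whether or not PKA has acted. Its pre-PKA gain also resists washing, so your smaller responses do not even demonstrate labeling.

1. Patch the parent next. Results vary across labs, so establish what each reagent does to it in your hands.
2. Cancel the mutant MTSES panel. Expect 50 µM to inhibit the background heavily and permanently, producing your predicted reversal for an unrelated reason. Glutamate substitution is an alternative, once validated.
3. Match the protocol across constructs, using 1 mM ATP for at least three minutes, 50 µM MTSET until stable, washout in ATP, and 75 nM PKA.
4. Express leak-corrected post-MTSET current as a multiple of baseline and as a fraction of the PKA plateau. Claim only positions whose multiple significantly exceeds the parent's.
5. For those positions, test MTSET after PKA and make alanine and lysine replacements before proposing an inhibitory role.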